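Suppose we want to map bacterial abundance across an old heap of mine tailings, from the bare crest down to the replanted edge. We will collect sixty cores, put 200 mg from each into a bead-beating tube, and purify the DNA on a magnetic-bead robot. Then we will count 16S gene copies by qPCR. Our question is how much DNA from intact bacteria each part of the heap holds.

A rushed survey could report sparse bacteria where the extraction was simply poor. In soil, compost, sludge and sediment, bead-beating everything together yields less intracellular DNA from freshly added bacteria, on average, than separating the cells first. Returning the solids helps in the first three, but can nearly wipe out recovery in sediment. Laboratories disagree about the gain, and nobody should assume it for tailings, resident cells or our robot.

So we run a pilot, borrowing the sediment recipe. Mix 200 mg with 800 µL of 0.12 M Na2HPO4 (pH 8) and 50 mg of acid-washed polyvinylpolypyrrolidone for two 5-minute periods, with 3 minutes on ice between. Spin at 500×g for 10 minutes, and repeat twice with 400 µL of buffer. Pellet the pooled supernatants at 10,000×g for 30 minutes. All spins are at 4 °C.

Lyse three pellets alone, three with their solids, and three whole aliquots washed free of extracellular DNA. Compare native 16S yields, including a dilution to expose inhibition. The sixty cores get the better separated version if it beats whole lysis, and our original method otherwise.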